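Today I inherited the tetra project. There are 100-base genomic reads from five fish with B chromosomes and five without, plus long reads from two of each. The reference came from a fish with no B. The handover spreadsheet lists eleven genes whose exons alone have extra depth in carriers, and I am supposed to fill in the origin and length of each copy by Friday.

I could enter "retrotransposed" and add up the exon lengths, but would anything else look like this? An old, complete duplicate would, if its intronic reads were too different to map. I would then have the origin wrong and the length too short. Crisp peak edges won't help, because conservation can end abruptly near splice sites.

I'll scale depths by each genome-wide mean and recompute the carrier-to-noncarrier ratio R for exons and introns. For single-copy diploid genes with decent noncarrier depth, the exons give me about 2R − 2 extra copies.

The real work is in the long reads. After genomic alignment, I'll look for carrier excess continuing through introns that are much richer in variants than the exons. That would indicate a full duplicate.

NGM-LR defaults could lose a real retrocopy, though. I need a separate splice-aware GMAP pass on the candidates, keeping clipped and unmapped reads, to catch directly joined exons.

Each call must explain all the alignments and repeat in the second carrier. Anything else goes down as "exons amplified, origin and length unresolved."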